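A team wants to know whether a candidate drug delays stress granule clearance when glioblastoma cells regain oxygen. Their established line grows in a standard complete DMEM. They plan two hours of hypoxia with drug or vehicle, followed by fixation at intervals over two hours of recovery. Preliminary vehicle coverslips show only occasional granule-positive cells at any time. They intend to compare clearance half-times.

If F(t) is the granule-positive fraction during recovery, the share remaining is R(t) = F(t)/F(0), and the half-time is where R = 0.5. When F(0) approaches zero, this ratio becomes noise.

Many DMEM formulations contain 1 mM pyruvate, which can suppress hypoxic granules and therefore F(0). Measuring clearance thus requires securing formation first. An hour before hypoxia, rinse into pyruvate-free, high-glucose DMEM with glutamine and the usual serum, adding drug or vehicle then. Treat normoxic controls identically. Evidence for suppression is limited, so check it by restoring 1 mM pyruvate in parallel wells.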